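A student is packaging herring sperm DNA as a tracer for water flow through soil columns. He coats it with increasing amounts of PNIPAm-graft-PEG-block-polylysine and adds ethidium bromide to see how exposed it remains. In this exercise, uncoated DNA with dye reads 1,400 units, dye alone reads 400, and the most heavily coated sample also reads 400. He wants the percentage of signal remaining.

Question 1: Why might zero be wrong?

Answer: This polymer can quench DNA-free ethidium by roughly 25%, lowering the background enough to mask signal from accessible DNA.

Question 2: What must he measure before quoting a percentage?

Answer: He needs polymer plus dye at each coating concentration, handled and read alongside the samples. The 25% is too uncertain to assume.

Question 3: If the matching blank reads 300, what is the result?

Answer: Subtract that blank from the sample, then divide by uncoated DNA minus dye. Relative accessibility is 100 × (400 − 300)/(1,400 − 400), or 10%.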